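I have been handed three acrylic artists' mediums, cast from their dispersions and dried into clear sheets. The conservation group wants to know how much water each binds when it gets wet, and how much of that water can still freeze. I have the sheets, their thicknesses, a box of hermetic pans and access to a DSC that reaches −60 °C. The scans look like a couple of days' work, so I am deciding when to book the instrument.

I should book it for next week. Today I will weigh dry pieces and submerge them in plenty of deionized water, leaving them seven days before sealing them in pans. If I simply added a drop to each pan and scanned, the water would probably have too little time to get inside, even with thermal cycling. I could miss the freezing bound water peak and up to half the total bound water. The week comes from experience with only a few acrylics, so I will weigh spare pieces daily and, if they keep gaining, label my values as seven-day results.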